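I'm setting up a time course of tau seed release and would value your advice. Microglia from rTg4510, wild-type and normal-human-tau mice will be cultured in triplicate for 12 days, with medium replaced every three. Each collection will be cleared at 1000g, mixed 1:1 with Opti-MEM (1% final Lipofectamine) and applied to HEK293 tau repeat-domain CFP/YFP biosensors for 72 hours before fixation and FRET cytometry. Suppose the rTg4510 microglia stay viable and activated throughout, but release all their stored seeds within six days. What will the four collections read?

Because you replace the medium, each collection samples only the preceding three days. The thing to weigh is whether early seeds could carry over and imitate continued release. Tau seeds are stable, but a full change leaves perhaps a few percent of the liquid behind, and the next change dilutes that again. At most, that should leave a faint tail on day 9. Continued activation won't sustain the signal either, since the biosensor needs tau seeds to template aggregation, and microglia make essentially no new transgenic tau, whose expression is neuronal.

Your rTg4510 collections on days 3 and 6 should therefore be FRET-positive, with day 3 probably higher if release is fastest at the start. Day 9 should be at or near background, and day 12 at background. Wild-type and normal-human-tau cultures should stay around the Lipofectamine-only baseline in all four collections. Since the cells remain viable, you can read the fall as exhaustion of their stored seeds.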